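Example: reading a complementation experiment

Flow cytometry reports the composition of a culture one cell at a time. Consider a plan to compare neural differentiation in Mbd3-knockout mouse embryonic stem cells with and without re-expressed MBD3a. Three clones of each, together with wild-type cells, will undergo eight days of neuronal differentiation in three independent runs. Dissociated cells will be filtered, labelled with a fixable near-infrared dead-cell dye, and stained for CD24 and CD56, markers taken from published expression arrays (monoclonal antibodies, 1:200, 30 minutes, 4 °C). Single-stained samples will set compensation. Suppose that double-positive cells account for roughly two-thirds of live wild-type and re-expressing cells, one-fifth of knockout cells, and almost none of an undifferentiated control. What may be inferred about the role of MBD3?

The obvious reading is that MBD3 is needed for efficient neural differentiation. Its loss cuts the double-positive fraction from about 67% to 20%, and restoring MBD3a reverses the defect. Rescue across three clones ties the phenotype to the missing gene.

Markers chosen from RNA arrays could undo this reading if the proteins failed to track neural commitment. The knockout would then have to be making progenitors normally while failing to display the markers, or the wild-type positives would have to be largely non-neural. Neither is likely here. CD56 is the neural cell adhesion molecule, and CD24 is abundant on developing neural cells. Although each occurs in other tissues, their joint appearance under neural induction is a reasonable measure of that lineage. The nearly negative undifferentiated control confirms that the combination appears at the protein level with differentiation.

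The obvious reading therefore holds. MBD3 is required for efficient production of neural progenitors under these conditions, some cells reach that state without it, and MBD3a alone is enough to restore the wild-type proportion.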